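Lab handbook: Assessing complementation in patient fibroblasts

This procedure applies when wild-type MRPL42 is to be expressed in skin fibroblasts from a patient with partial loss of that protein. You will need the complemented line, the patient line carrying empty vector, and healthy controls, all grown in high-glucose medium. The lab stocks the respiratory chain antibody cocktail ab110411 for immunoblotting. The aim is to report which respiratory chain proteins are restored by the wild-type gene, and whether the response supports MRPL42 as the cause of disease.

A rescue blot records how individual subunits change when the missing mitoribosomal protein is supplied, so a band can show recovery only if it was low to begin with. The cocktail represents complex IV by MT-CO2 alone. In MRPL42-deficient fibroblasts, that band looks normal despite deficient complex IV, and it stays unchanged when MRPL42 is restored. The cocktail therefore misses both the complex IV defect and its response.

1. Add an antibody against nuclear-encoded COX4 for every line. This step matters most, because COX4 is low in these cells and returns to normal with MRPL42.

2. Reserve cells from the same harvest and measure complex IV enzyme activity. COX4 is only one subunit, and its return does not prove that the whole complex has recovered.

3. Blot the same lysates for the cocktail and COX4, using separate membranes or detection channels. COX4 migrates close to NDUFB8, the cocktail's complex I marker, and their signals could be confused.

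4. Keep signals within the linear range and divide each by the total protein in its lane. Saturation hides differences. Never use COX4 as the loading control, since it changes with the rescue itself.

5. Divide each normalized signal by the healthy control value. Do this for NDUFB8, MT-CO2 and COX4 in both patient lines, so that the starting deficit and the response are on one scale.

6. Read the empty-vector line first, because it defines what needs rescuing. Low NDUFB8, low COX4 and low complex IV activity indicate a combined deficiency, even with an MT-CO2 ratio near one. That fits a faulty mitoribosome, which is expected to affect several complexes.

7. Read the complemented line against that baseline. A flat MT-CO2 band is expected and does not argue against causality. Score protein rescue from NDUFB8 and COX4, and report the extent of complex IV functional recovery from the enzyme assay.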